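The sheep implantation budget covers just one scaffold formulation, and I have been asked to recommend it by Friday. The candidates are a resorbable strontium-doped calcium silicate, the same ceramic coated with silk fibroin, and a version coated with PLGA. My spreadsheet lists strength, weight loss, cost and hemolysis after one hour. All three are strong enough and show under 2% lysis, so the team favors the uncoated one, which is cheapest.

Choosing on cost assumes that the blood results really are tied, and I don't know that yet. This ceramic keeps releasing ions long after an hour, so the candidates could be far apart within a day. Weight loss won't reliably predict their order. There is time to measure it before Friday.

Tomorrow I'll start equally loaded triplicates with washed red cells at 37 °C, one rack for 1 hour and another for 24. Each rack will carry its own saline negative, water-lysed positive and scaffold-only blanks to account for aging cells and loose particles. I'll read twice-spun supernatants at 541 nm, subtract the 700 nm reading and the blank, and compute 100 × (sample − negative)/(positive − negative) for each rack.

Both columns go into the spreadsheet, but the 24-hour column informs the choice. If all three stay low, cost can decide. If they separate widely, I'll favor the gentlest, once a day in dilute lysate shows that it isn't just removing hemoglobin. My recommendation will say that this screen rests on limited evidence and probably overstates damage in a sheep.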